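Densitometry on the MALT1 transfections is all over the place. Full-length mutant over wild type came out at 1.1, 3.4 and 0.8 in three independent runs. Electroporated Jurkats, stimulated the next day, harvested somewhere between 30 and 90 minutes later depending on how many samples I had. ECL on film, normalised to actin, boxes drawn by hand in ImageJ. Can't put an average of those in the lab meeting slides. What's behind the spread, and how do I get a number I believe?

My best bet is uneven electroporation, compounded by harvest time and film. I'd show the three values as preliminary points and rerun, fixing these together:

1. Plasmid delivery varies between cuvettes, and actin can't correct for it. Use one batch of log-phase cells and equal amounts of endotoxin-free DNA, with about 10% GFP plasmid. Check GFP and viability by flow, and normalise to GFP on the blot.

2. Thirty and 90 minutes are different experiments. Stimulation triggers MALT1 ubiquitination and self-cleavage, so the full-length band can change over that window. Run 0, 30, 60 and 90 minutes once, then fix a time. Stagger the starts, handle wild type and mutant in pairs, and stop directly in hot SDS buffer, which also recovers insoluble MALT1.

3. Film saturates easily, especially for actin. Use a digital imager and a total protein stain, with a twofold lysate dilution series to confirm linearity. If film is all you have, use only exposures where that series is linear.

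4. Hand-drawn boxes add noise, though rarely threefold. Use identical boxes and one background method.

The quickest check is to rerun any leftover lysates together on one gel within the linear range. If the ratios converge, the problem was detection. If they don't, it arose in the cells, so check whether the 3.4 run had unusual timing or viability.

Next time, split each electroporation into unstimulated and stimulated halves. If you're asking about loss after stimulation, divide stimulated by unstimulated full-length signal for each construct, which cancels out delivery. Cleaved over total MALT1 within a lane is better still if you can resolve the fragment. Blot for the tag if you have one, since Jurkats have their own MALT1.

Do four independent runs, analyse log ratios, and show every point with the geometric mean and confidence interval. If they still scatter, move to stable, expression-matched lines, ideally in MALT1 knockout Jurkats.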